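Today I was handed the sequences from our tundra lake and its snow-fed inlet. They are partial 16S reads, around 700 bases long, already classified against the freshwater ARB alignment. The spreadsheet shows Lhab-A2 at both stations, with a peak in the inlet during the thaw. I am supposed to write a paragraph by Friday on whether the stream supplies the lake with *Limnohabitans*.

A quick paragraph could credit the stream with delivering *Limnohabitans* when it actually carries *Polaromonas* relatives. Lhab-A2 seems to hold both. Snowmelt makes me suspicious, but habitat cannot identify a read.

Would another tree program settle it? No, because it would read the same columns, and with so few distinguishing bases, small alignment errors can decide the branching. I need to degap the references themselves and align them afresh with our reads in MAFFT.

Which references do I need? I want the full breadth of Lhab-A2, plus long sequences from cultures of every adjacent genus, including *Polaromonas*, *Rhodoferax* and *Curvibacter* alongside *Limnohabitans*. Otherwise, misfiled references have nowhere else to go.

I'll choose a model from the data and compare likelihood and Bayesian trees for the old alignment, the new one, and the new one cropped to our region. Reads must keep a supported position in both new versions. Where covered, the R-BT065 and Rho-BAL47 targets should be present on the *Limnohabitans* side, LimD, and absent on the other.

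Anything that wanders stays "Comamonadaceae, Lhab-A2". I should also mention that LimD was defined solely from environmental sequences.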